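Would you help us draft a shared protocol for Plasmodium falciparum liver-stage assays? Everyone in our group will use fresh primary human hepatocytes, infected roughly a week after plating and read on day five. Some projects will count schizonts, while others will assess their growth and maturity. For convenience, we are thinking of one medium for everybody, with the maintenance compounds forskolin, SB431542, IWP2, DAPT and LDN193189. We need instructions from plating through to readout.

Give everyone the same B27 base, and have each project add a single compound suited to its readout. Leave the full cocktail out of the standard protocol. In hepatocyte cultures like yours, it poorly supports both schizont number and size, so it would serve neither kind of project. IWP2, SB431542 and DAPT each improve on the base alone, but those benefits do not predict how the five perform together.

Here are the instructions to circulate.

1. Prepare serum-free Williams' E supplemented with B27.
2. Decide on the main measurement before plating. If it is size or maturation, use 0.5 µM IWP2, which increases schizont size, DNA content and MSP1 without clearly raising numbers. If it is number, use either 10 µM SB431542, which also increases MSP1, or 5 µM DAPT, which also increases size.
3. Introduce the chosen compound one day after plating, and replace the medium every day.
4. At about a week, suspend treatment and inoculate for three hours in medium with 10% heat-inactivated human serum.
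5. Put the cells back into B27 medium with their additive, and resume daily feeding. Make this step prominent, because IWP2 loses its benefit if infected cultures remain in conventional serum-containing medium.
6. Five days after infection, record schizont number per well and size, adding MSP1 staining where maturity matters.

The IWP2 benefit holds across several strains, while the effects of the other two additives and the cocktail are known mainly for NF175 at day five.

Someone may eventually need a mixture, and one poor cocktail does not rule them all out. Have that person test it alongside their preferred single additive, using one donor, one parasite batch and matched solvent, and compare day-five size and number to see what it costs.

For routine work, stock one base and three separate additives, and write "choose one" at the top of the protocol.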